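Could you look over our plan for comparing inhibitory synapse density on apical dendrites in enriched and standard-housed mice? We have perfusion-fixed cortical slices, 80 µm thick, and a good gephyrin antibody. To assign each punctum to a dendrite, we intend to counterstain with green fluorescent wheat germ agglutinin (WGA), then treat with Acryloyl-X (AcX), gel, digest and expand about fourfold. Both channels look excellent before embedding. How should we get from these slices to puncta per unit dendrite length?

Replace the fluorescent lectin with biotinylated WGA, and bind acrylamide-modified streptavidin to it before you cast any gel. Your density needs traceable dendrites, and that channel is the vulnerable one. AcX reacts with amines, which generally secures antibodies well enough, but lysine-poor WGA tends to wash out however bright it looked. The modified streptavidin joins the polymer itself and records where the lectin was.

Use the following amounts as first guesses, since they are not validated.

1. After mild permeabilization, incubate in 5–20 µg/mL biotinylated WGA overnight or longer. Complete the gephyrin staining and wash well.
2. Give the slices a night in 10–20 µg/mL acrylamide-modified streptavidin, then wash. Exclude free biotin, including any in blocking reagents, to keep binding sites open.
3. Anchor the tissue and antibodies with AcX, then gel and digest.
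4. Remove the protease and incubate overnight in roughly 1 µM biotin-coupled fluorophore, which thereby escapes polymerization damage. Wash and expand.

Try spare slices first, because reports of WGA loss are qualitative and vary among laboratories. Omit WGA from one to see endogenous biotin and nonspecific binding, and use your green conjugate on another. For that conjugate, retention R is the ratio of integrated, background-subtracted signal after and before expansion, taken from the same anatomical volume at identical settings. Fourfold expansion leaves R/64 of the starting intensity, and you cannot substitute the antibody value of about one half. Choose exposures on the expanded pilot.

Inspect the middle of your slices, since staining may extend only a few tens of micrometers from each face. If it fades there, cut thinner or incubate longer. If the whole gel is faint, test a briefer digestion.

Finally, trace major dendrites at well-labeled depths, count their puncta, and divide by length corrected for each gel's measured expansion. Compare the groups by animal. Expect slightly sparser outlines than before embedding, and leave the finest axons out.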